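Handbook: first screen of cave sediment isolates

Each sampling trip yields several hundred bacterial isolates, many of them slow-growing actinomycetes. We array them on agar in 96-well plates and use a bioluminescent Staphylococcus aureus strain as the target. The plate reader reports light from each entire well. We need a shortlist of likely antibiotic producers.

1. Grow triplicates on 100 µL of agar in black plates, humidified at 30°C, for seven days to accommodate slow producers. Reserve a reporter-free replica for recovery.
2. Grow the reporter to OD600 0.4 and adjust to 5 × 10^7 CFU/mL for a consistent inoculum.
3. **Dilute it 1:100 in nutrient broth and add 100 µL per well.** An agar overlay hides real producers, apparently because hydrophobic antibiotics fail to reach the perimeter, where survivors keep shining.
4. Include blanks, reporter-only wells, nonproducers and a hydrophobic-antibiotic producer. Validation is narrow, so your own controls must sort correctly.
5. Incubate at 30°C and read at 24 hours, then at 48 to catch latecomers.
6. **Require light at or below blank mean + 4 × blank SD.** Looser cutoffs mainly collect fast-growing competitors.
7. Check signal separation with Z′ = 1 − 3(reporter SD + blank SD)/(reporter mean − blank mean), aiming above 0.5.
8. Confirm hits using zones or extracts, because competition and strong acid can also darken wells.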